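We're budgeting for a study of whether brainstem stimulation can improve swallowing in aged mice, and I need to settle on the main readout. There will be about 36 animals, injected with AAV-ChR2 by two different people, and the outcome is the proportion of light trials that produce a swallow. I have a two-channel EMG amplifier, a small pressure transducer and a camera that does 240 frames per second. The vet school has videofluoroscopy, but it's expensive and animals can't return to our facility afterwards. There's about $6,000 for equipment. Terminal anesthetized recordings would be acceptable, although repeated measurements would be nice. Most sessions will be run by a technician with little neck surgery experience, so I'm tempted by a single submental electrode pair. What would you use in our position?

I'd use submental EMG plus pharyngeal or upper esophageal pressure in terminal recordings. Submental activity alone also accompanies licking, jaw opening and, at least in the postinspiratory complex, uncoordinated responses with sparse, uneven ChR2 expression. A catheter passed through the mouth confirms swallows without neck surgery.

- Count a swallow when an EMG burst and pressure wave coincide within a fixed window, say one second from light onset. Vary pulses from 40 to 200 ms and score bursts that track pulse length separately, since swallows are all-or-none.
- Pilot three or four mice under urethane (about 1.2 to 1.5 g/kg, titrated cautiously in aged animals), checking water-evoked swallows against video.
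- Spend the money on synchronized acquisition, catheters and temperature control.
- Balance injectors across groups, include opsin-free controls and analyze by mouse.

If the catheter itself provokes swallows, substitute video of laryngeal movement, which also suits repeated sessions under recoverable anesthesia. Reserve fluoroscopy for a final subset if you need to show improved bolus transport.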